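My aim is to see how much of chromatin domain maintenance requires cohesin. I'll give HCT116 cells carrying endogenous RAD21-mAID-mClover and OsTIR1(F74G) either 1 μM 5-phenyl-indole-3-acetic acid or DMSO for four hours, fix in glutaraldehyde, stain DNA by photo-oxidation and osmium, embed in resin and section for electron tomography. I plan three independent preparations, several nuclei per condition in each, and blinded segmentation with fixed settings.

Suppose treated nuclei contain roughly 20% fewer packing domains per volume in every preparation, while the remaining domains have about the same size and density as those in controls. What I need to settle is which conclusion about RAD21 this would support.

I first wonder whether the surviving domains could reflect surviving RAD21, since tomography samples few cells. For a complete dependence on cohesin to look like a 20% loss, about four in five imaged nuclei would have to escape degradation in every preparation. OsTIR1(F74G) with 1 μM ligand normally removes most tagged RAD21 within about an hour, so that seems very unlikely at four hours. Loss of mClover fluorescence would confirm depletion easily.

I also consider whether swelling could dilute an unchanged number of domains. That would take about 25% more nuclear volume, which I wouldn't expect from such brief depletion, and the unchanged domain size and density give no hint of general expansion.

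I would conclude that RAD21 makes a modest contribution to maintaining the packing domain population, while roughly 80% of that population is sustained, at normal size and density, through four hours of depletion. Fixed snapshots can't tell me whether the missing fifth collapsed or failed to form during normal turnover. I'd keep the claim to packing domains over this interval, because they are different objects from the contact-defined TADs that depend strongly on cohesin.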